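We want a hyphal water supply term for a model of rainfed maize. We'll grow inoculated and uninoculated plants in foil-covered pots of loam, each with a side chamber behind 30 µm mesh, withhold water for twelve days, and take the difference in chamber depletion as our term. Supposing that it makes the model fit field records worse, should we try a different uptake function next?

Evaporation from the chambers is the obvious worry, but your foil takes care of that. I'd look first at the fact that your number comes from a divided system and is being applied to a continuous one. A divider may hinder the very flow being measured, and any treatment that eases the hindrance then gets credit for solving a problem that exists only in the apparatus.

Here, water can be stranded in the uninoculated chambers, while hyphae apparently bridge the obstruction. Your model may already let that water flow to roots, so the new term could count it twice.

Leave the function alone for now. Mesh in drying loam can behave like a partial air gap, probably because the soil shrinks away from it. Pack replicate fungus-free cores, 5 cm tall, at your pot density, half with mesh at mid-height. Saturate them and let them dry from the top, logging tensiometers 1.25 cm above and below the middle and weighing twice daily. Use those readings and a retention curve to predict chamber moisture, with and without mesh, from the moisture outside each chamber. Check that controls match the mesh prediction, and consider a supply term only if inoculated chambers dry beyond the no-mesh one.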